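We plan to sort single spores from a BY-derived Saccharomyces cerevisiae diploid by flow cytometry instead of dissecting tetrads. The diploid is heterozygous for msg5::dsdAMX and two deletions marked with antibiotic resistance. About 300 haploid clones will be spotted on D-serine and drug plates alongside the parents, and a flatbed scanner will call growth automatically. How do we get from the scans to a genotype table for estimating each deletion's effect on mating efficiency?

**Problem: The scans look clean, but the D-serine calls have not been verified.**

Expect dsdAMX to be miscalled more often than the antibiotic markers, in roughly one clone in ten and possibly one in five. That estimate comes from just one cross, so measure the rate in your own clones. With balanced alleles and random errors equally likely in both directions, an error rate e multiplies the estimated MSG5 effect by about 1 − 2e. A 10% rate costs you about a fifth of the effect.

**Why the usual controls do not settle it**

Correctly scored parents do not represent every progeny genotype. False positives and false negatives can cancel to give a 1:1 ratio, and a second spot repeats any systematic error.

**Procedure**

1. Score the antibiotic markers from the scans as usual.
2. Choose 20 D-serine-positive and 20 D-serine-negative clones, spread across the drug-resistance classes, and add both parents. Take cells from the stocks that will go into the mating assay.
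3. Test both MSG5 alleles by PCR. Try a three-primer colony reaction first, with one flanking primer, one inside the cassette and one inside the native gene, placed so that the alleles give differently sized products.
4. Repeat any test that disagrees with the scan. If even one mismatch is confirmed, type every clone and review the medium.
5. If all n sampled clones agree, the error rate is below about 3/n at 95% confidence, or 7.5% for 40 clones. Accept the scans if your analysis can tolerate that, and otherwise test more clones.
6. Keep scanner calls and molecular calls in separate columns.

Build the final table by correcting disagreements in favor of the molecular result, and enter any unresolved genotype as missing before you estimate the mating effects.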